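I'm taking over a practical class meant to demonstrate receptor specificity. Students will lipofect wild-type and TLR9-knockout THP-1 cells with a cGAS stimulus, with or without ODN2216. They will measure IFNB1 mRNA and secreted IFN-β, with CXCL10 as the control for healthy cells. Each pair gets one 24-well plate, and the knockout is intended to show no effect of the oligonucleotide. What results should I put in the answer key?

I should first examine what the health control can actually detect. It follows one message out of thousands. If that message remains in use during a broad translational arrest, the control will look the same in thriving and in failing cells.

For transfected ODN2216-like DNA in these cells, the facts are known. Global translation and viability can fall, independently of TLR9, while CXCL10 secretion hardly moves. I therefore expect much less secreted IFN-β in both lines, probably with its mRNA preserved. Students would see the steady CXCL10 and infer either a selective interferon inhibitor or a failed knockout. I can't give them the responsible sensor, which is unknown.

The key must say that CXCL10 can escape a shutdown that silences interferon, so it doesn't demonstrate health. When protein and mRNA disagree like this, translation has to be measured. I'll add untreated wells, a viability stain and an equal-mass control with the terminal guanines changed to thymines. Students can pulse with 1 µg/ml puromycin for ten minutes at six hours and compare the immunoblot with total protein. Since that shows only the global effect, I'll prepare eight-hour polysome fractions for RT-qPCR, in which they should find IFNB1 shifted lighter and CXCL10 heavier.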